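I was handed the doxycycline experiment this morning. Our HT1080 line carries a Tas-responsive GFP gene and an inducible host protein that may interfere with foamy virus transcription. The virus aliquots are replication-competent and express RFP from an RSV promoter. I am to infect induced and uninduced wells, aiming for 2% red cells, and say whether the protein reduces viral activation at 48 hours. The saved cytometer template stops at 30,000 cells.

What does red mean here? RSV works without Tas, whereas Tas has to get started from a weak internal promoter. My red gate will therefore include silent and defective genomes. I would instinctively expect half of it to be green, but a tenth is the better starting guess. The template would then give me only 60 double positives before any inhibition. Switching to Tas-linked RFP would just conceal the inactive cells I need to count.

1. I will pilot both conditions at low multiplicity, measuring the red fraction f and the green share of red cells p. The one-in-ten guess has a narrow basis and may not fit our line.

2. I will set each stopping count to N = k/(f × p), where k is the number of double positives wanted. For k = 400, f = 0.02 and p = 0.1, that means 200,000 cells. The relative standard error, sqrt((1 − p)/k), is about 5%. If induction brings p to 0.01, I need two million, or more if f drops, so I should plate larger dishes.

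3. I will report both red titer and p. Blocking the internal promoter should mainly lower p with this virus. With a linked marker, the loss would appear in the titer instead.

4. I will test the indicator with an unrelated vector expressing linked RFP and Tas constitutively. Most red cells should go green, although they may get more Tas than infection provides.

5. I will check integration by counting drug-resistant colonies from a single-cycle vector with a constitutive resistance gene, with and without doxycycline, including an integrase inhibitor control.

6. I will add that inhibitor to spare infections at 24 hours. An unchanged 48-hour readout argues against secondary spread.

Unless I can reactivate the red-only cells, I cannot call them latent. Broken genomes or effects of the cassette would look the same.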